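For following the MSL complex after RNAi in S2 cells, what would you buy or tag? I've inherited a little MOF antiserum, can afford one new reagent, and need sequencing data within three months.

I would buy a ChIP-validated antibody against Drosophila MSL2, or MSL1 if that is easier to source. Both are specific to the complex, whereas MOF also belongs to the NSL complex at housekeeping promoters, so your antiserum alone would mix the two. Commercial choice is limited, so email fly dosage compensation labs for an aliquot this week too.

- In the first month, test the antibody by ChIP-qPCR at roX2 and another high-affinity site against an autosomal control. Signal should fall after msl2 RNAi.
- For knockdown, start with 10 µg dsRNA per million cells for five to seven days, with GFP dsRNA as the control. Confirm depletion by western and look for loss of X territory staining.
- In the second month, prepare three replicates with inputs, using about 30 million cells per IP, fixed in 1% formaldehyde for ten minutes. That leaves a month for sequencing.
- Add about 5% D. virilis chromatin if the antibody cross-reacts, because ordinary normalisation can hide widespread loss. Otherwise, scale to autosomal background.

Save the MOF antiserum for qPCR, asking whether MOF leaves X-linked gene bodies while staying at autosomal promoters.

If no antibody is available, I would tag MSL3 with GFP, provided you can borrow anti-GFP. A stable pool takes four to six weeks, and expression should stay low to avoid ectopic binding.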